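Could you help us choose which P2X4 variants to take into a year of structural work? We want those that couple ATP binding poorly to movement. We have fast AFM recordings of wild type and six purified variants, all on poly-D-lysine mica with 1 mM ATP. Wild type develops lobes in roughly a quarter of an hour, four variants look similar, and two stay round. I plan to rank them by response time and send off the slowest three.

Hold the shortlist until you have repeated the measurement on a gentler surface. Your wild type is the warning, as it can rearrange in seconds when weakly adsorbed. Polylysine may hinder subunit movement or trap ATP. A delay imposed that way could hide real defects in your four ordinary-looking variants and make the other two seem dead.

Establish this procedure with wild type, then apply it to every variant.

1. Replace the coated support, which is the change that matters most. Incubate newly cleaved bare mica under 1 M KCl with 10 mM Tris-HCl, pH 8.0, at room temperature for 30 minutes.
2. Wash into imaging buffer made of 137 mM NaCl, 2.7 mM KCl and 25 mM Tris-HCl, pH 7.4. Omit calcium so that wide lobe separation is visible.
3. Allow about 30 minutes for adsorption. Tune dilution and gentle washing to leave at least ten isolated receptors per field.
4. Introduce 200 µM caged ATP in imaging buffer, away from light. Calibrate photolysis so that every variant receives the same dose.
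5. Collect resting frames, then flash without stopping the scan. Begin at two frames per second.
6. Follow the receptors as they slide, correct their orientations, and average about ten at each matched delay.
7. Score response time and responding fraction, including particles that stay round. Examine individuals and averages with no symmetry imposed, and check that lobes move as a group.
8. Verify that light without caged ATP has no effect and that removing ATP restores the resting shape.

Now rank the variants, allowing for perhaps a third of even wild-type particles not responding. Confirm your choices in supported bilayers, especially any that detach.

Support for the surface explanation is limited, so test wild type on both supports with identical pH and ATP delivery. Any claim about pore opening will need functional measurements too.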